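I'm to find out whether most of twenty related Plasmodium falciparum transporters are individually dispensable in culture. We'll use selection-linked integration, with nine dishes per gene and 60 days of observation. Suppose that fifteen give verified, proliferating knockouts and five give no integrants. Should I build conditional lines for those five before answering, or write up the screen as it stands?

Five exceptions among twenty attempts make me pause, because a method's everyday misses can pass for special events. In developing mouse cortex, a synaptic spot that merely moves between daily images gets scored as lost. Likewise, integration fails for perhaps a sixth of dispensable genes, so all five of my blanks could be technical.

To mislead me, though, that error would have to feed into my conclusion. I'm only asked whether a majority are dispensable. If all five are essential, the count is fifteen of twenty, and if none is, it's twenty. The answer is yes either way, and months of conditional work couldn't change it.

I'll write up the screen as it stands: at least fifteen genes are dispensable in vitro, and five are undetermined, with no integrants recovered.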